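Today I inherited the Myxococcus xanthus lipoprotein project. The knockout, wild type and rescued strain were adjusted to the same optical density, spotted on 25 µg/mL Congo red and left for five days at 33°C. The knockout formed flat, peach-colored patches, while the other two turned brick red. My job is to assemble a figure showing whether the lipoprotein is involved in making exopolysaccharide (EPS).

The customary reading would be that less red means less EPS, with the rescue as proof. But that assumes the dye is harmless. Losing a lipoprotein could weaken the envelope enough for this dose to inhibit growth, and returning the gene would restore tolerance. Matching optical densities only matched the starting material.

So my figure needs a survival panel. I'll spread tenfold dilutions on 1.5% agar with and without Congo red, in three replicates. Each strain's plating efficiency is its titer with dye over its titer without. Wild-type efficiency over knockout efficiency gives fold sensitivity.

It also needs independent stains, so I'll pour separate 0.5% agar plates with calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL. Growth must be similar, and an EPS-deficient control must stain poorly.

If the knockout survives badly but stains normally there, my legend will say it is dye sensitive with no detectable EPS defect. If both stains fade despite good growth, I can report reduced EPS, whether or not it is also sensitive.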